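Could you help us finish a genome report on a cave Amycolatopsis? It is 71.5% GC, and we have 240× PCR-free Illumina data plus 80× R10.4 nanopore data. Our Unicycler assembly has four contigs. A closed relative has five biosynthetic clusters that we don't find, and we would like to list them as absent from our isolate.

Illumina coverage can fall close to zero in parts of a very GC-rich genome, even when the library is PCR-free and deep. Unicycler starts from those reads and can carry their gaps into its output. Your relative may therefore just be more completely assembled.

1. Give priority to a nanopore-only assembly, using Canu or Flye. With R10.4 at your depth, Illumina polishing should add little.
2. Align it to your four contigs. After discounting contamination and duplicated ends, divide its extra length by the hybrid's length to estimate the size excess.
3. Predict clusters in both and pair them by DNA alignment, watching for any that are split or lie at contig ends.
4. Map unassembled nanopore reads to the relative and inspect all five loci. End-to-end coverage means you have the cluster.

List a cluster as absent only when the nanopore assembly lacks it and it has no specific read coverage, ideally with reads connecting its flanks. Findings vary between groups, and evidence above 70% GC is sparse, so rely on these checks for your isolate.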